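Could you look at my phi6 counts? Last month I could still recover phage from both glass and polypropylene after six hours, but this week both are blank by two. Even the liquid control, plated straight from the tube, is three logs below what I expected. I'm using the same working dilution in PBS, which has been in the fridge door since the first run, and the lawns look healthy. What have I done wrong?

Your working dilution has most likely lost titre in the fridge. The liquid control never touched a surface, so the loss is upstream of the coupons, and starting three logs lower could easily explain blanks at two hours. Phi6 is enveloped and keeps poorly when dilute in plain PBS, with little protein to protect it or stop it sticking to the tube. A month of temperature swings in the door won't have helped.

To check, titre the old dilution alongside a fresh one from your concentrated stock, using the same host culture and agar. Spotting 10 µL of each tenfold dilution will tell you overnight. If only the old tube is low, discard it and make a new dilution on the day of each run. Keep the concentrate at 4 °C at the back of the fridge, with single-use backups in 15 to 20% glycerol at minus 80 °C.

If both are low, look at the assay next, since healthy lawns don't guarantee good plaquing. Phi6 is heat sensitive, so cool the top agar to about 45 °C, pour immediately after adding phage and incubate at 22 to 25 °C. Restreak the Pseudomonas from frozen stock too, because repeated subculture can select cells lacking the pili that phi6 needs. Use fresh buffer and detergent-free tubes for that repeat. If counts stay low, the concentrate itself has declined, and you should grow a new lysate from a plaque or your frozen backup.

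For the next surface run, aim for 10⁶ to 10⁷ PFU per coupon and sample triplicates immediately, when just dry, and at one, two, four and six hours. Titre the inoculum at the start and end, and note the humidity, which strongly affects phi6 survival. Stay with PBS and the same droplet volume so you can compare with last month, as adding broth or protein would also change survival on the surfaces.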